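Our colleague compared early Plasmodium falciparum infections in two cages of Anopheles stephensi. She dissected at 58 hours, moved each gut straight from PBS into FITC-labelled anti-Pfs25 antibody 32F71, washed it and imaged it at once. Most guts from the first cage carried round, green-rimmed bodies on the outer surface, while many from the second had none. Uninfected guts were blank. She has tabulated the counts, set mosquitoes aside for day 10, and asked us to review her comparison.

A hasty review would wrongly dismiss her zeros as staining failures. That worry belongs to guts fixed in paraformaldehyde, where 32F71 apparently stops recognising ookinetes and a heavy infection can look empty, just like the uninfected controls. Her guts went directly from PBS into antibody, so no aldehyde ever touched the antigen. Unfixed guts at 58 hours suit this antibody, and the green rims show that it bound. She should keep the zeros, compare oocysts per gut and the proportion infected between cages, and take her day 10 counts as planned.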